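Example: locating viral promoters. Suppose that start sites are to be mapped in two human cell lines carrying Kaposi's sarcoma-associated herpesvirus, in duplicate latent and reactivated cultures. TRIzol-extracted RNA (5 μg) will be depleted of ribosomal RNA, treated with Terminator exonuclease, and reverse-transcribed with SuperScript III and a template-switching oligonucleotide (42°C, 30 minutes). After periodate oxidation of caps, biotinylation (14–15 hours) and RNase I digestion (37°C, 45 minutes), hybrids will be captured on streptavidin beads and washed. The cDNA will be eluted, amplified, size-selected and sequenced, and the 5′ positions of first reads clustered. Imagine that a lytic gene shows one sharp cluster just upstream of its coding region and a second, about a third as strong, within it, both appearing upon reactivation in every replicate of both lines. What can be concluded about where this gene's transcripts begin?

Let's ask whether the internal cluster could come from broken RNA or stalled reverse transcription. Our comparisons don't cancel that error: latent cultures have little of this transcript to break, and a sequence-dependent stall would recur in both lines.

The chemistry is our real protection. Terminator removes fragments with 5′ monophosphates, and other uncapped fragments lack a cap to biotinylate. If cDNA stops early, RNase I cuts the exposed RNA between the hybrid and the cap, releasing it from the biotin. Periodate also labels RNA 3′ ends, but these are generally unpaired and trimmed away. Some leakage occurs, but it would have to survive these selections, concentrate at one position and reach a third of the main signal. That is unlikely.

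Could cleavage followed by recapping do it? Such an end would pass cap selection, but we have no particular evidence for it, and nested promoters are common in compact herpesvirus genomes.

We can conclude that this gene most likely has two lytic start sites, a major one upstream and a weaker one within the coding region. The threefold ratio is approximate, and whether the shorter transcript makes a protein remains a separate question.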